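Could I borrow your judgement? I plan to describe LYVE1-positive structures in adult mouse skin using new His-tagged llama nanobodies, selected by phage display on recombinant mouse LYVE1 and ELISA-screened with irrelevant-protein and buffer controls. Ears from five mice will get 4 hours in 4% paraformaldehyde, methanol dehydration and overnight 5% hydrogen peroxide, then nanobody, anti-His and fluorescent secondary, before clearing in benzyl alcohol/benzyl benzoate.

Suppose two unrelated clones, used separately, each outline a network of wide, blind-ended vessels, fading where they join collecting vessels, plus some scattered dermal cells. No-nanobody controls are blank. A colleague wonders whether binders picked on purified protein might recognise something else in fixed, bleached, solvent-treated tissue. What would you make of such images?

The signal starts with LYVE1 on cell membranes. Paraformaldehyde crosslinks it in place, so methanol should extract lipids while leaving the protein behind. Fixation, dehydration and peroxide oxidation could each damage an epitope, but that would usually give weak or absent staining. A clearly outlined network suggests that enough has survived.

The same treatments could expose sites on other proteins, which the ELISA controls never tested. Blank no-nanobody samples exclude autofluorescence and binding by the anti-His or secondary antibody, but cannot exclude this cross-reaction. To explain the images, however, two unrelated LYVE1 binders would both have to recognise something else that happens to share LYVE1's distinctive distribution: abundant on wide, blind-ended initial lymphatics, reduced on collectors, and present on scattered dermal cells. That is very unlikely. Stickiness from the shared framework or His tag would hardly be so selective either.

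Signal could also be lost during detection and clearing. The full-sized antibodies might fail to reach deeper collectors, and some label might wash away or dim in the solvent. Yet ear skin is thin, and poor penetration would produce fading with depth or distance from a cut edge. Washing and clearing losses would be broadly distributed. Neither readily explains fading specifically where capillaries join collectors, which is where LYVE1 normally declines.

Such images would therefore be convincing evidence of LYVE1-positive initial lymphatics draining into collectors with little LYVE1, and the description can proceed as planned. The scattered cells are most likely LYVE1-positive dermal macrophages, although naming them definitively would take a co-stain such as CD206 or F4/80.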